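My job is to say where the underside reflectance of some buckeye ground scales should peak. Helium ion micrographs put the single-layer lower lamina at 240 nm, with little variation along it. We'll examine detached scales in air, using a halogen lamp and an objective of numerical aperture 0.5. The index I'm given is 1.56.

I'm predicting one instrument's reading from another's, with only an ideal model connecting them. Whatever that model omits can shift the answer consistently, even when both instruments work properly.

The film equation gives 499 nm, or about 487 nm with our illumination cone. If I promise that and we see green, we may needlessly reject good sections.

Real laminae can peak 40–80 nm redward of the calculation, behaving as if 20–25 nm thicker, for reasons still unknown. Tilt hides only about 1 nm, and subtracting a metal coat would widen the gap. I'll therefore predict roughly 525–565 nm, noting that other labs' results are mixed. To check, I'll pair sections and spectra at several thicknesses, fit our own offset and try it on specimens held back. Erratic offsets or a wrong spectral shape would be my reasons to investigate.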